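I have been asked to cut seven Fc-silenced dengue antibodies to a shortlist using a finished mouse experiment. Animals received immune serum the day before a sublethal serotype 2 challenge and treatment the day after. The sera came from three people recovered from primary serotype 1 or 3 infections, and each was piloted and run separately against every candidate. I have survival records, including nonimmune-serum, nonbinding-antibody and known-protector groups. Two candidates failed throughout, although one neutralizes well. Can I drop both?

What could make these failures misleading? Treatment seems to work partly by outcompeting the enhancing antibodies, so a verdict depends on what the candidate was up against. An antibody can fail against mouse immune serum or a fusion-loop monoclonal and still protect against the mixture that people make. Had either been used, I would want a human-serum experiment before discarding anything.

These animals, though, already received human sera, from primary infections with serotypes other than the challenge. Each dose was piloted, and the failures held across three donors. I can read the survival records as they stand.

I will confirm that the nonimmune-serum and known-protector groups survived, and that enhanced animals given the nonbinding antibody reached humane endpoints. Then I will compare each candidate with that nonbinding control, donor by donor. Good neutralization does not earn a reprieve, since it predicts protection poorly across epitopes.

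If the controls hold, both antibodies go and the other five advance. My report will describe this as protection in mice, with benefit to patients still untested.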